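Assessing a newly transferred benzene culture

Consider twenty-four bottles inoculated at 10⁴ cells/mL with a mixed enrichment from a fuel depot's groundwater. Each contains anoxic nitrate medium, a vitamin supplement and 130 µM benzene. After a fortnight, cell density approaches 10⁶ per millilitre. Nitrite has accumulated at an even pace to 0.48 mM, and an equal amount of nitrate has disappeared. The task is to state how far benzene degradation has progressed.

Degradation has probably barely begun, if at all. Following heavy dilution, growth and nitrate reduction can be dominated by organisms using other donors, apparently including vitamins. Benzene is attacked later, when nitrite accumulates more slowly. Dividing nitrite by the theoretical yield of 15 therefore invents consumption early, while applying it to background-corrected values understates consumption severalfold later.

Report these observations as nitrate-reducing activity, and determine benzene in each bottle by gas chromatography. Include controls lacking cells, benzene and vitamins, respectively. Plot nitrite against nitrate consumed to locate the departure from a one-for-one slope, then plot benzene against nitrite to establish whether loss begins there.

Classify bottles by degradation stage, since equal age does not imply equal progress. Dense growth is no guide either. Follow the putative degraders by multiplying total counts by their 16S fractions, corrected for gene copy number.

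This pattern rests on limited evidence, and its size depends on the community and medium. The controls establish how much background nitrite a particular culture makes.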